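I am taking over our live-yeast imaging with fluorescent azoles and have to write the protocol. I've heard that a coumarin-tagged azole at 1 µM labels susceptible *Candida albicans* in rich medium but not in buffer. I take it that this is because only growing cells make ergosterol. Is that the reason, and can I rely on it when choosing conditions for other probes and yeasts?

What catches my eye is that moving from buffer to broth changes both the cells' physiology and the liquid surrounding the probe. The contrast alone can't tell me which change matters.

The behavior itself is clear. At 1 µM, susceptible *C. albicans* stays dark in PBS, even with 2% glucose. In YPAD it labels, while high-efflux cells stay dark. Rhodamine 6G separates them in glucose buffer and labels neither in YPAD, so copying its conditions would make susceptible cells look resistant.

Growth with ergosterol synthesis is the best bet, but I was treating an inference as settled. The broth's ingredients might simply alter how much probe gets to the cells. That is too shaky a basis for predicting other systems.

For the established case, I'll dilute an overnight culture 1:50 in YPAD, shake for two hours at 30 °C, and add probe directly, using PBS just to wash and mount. I'll take the lowest clear dose, starting from 1 µM for two hours, as 10 µM saturates by then.

Loading times must match. The more potent enantiomer's signal surges in susceptible cells after about 150 minutes, while the weaker one's flattens. Perhaps the drug is making membranes leaky, though differences in binding or pumping would also fit.

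Every run gets a susceptible control of the same species, which must label before I interpret dark cells. Resistance gets its own minimum inhibitory concentration measurement, since brightness doesn't follow it. *C. glabrata*, for instance, looks similar whether susceptible or resistant.

For any new probe, dose, strain or species, I'll split growing susceptible and high-efflux cultures into PBS, PBS with 2% glucose, and YPAD. Starting at 1 µM, I'll image after two hours at fixed settings alongside unstained cells. I'll adopt the medium that labels the susceptible strain and separates the pair, choosing YPAD whenever it does both.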